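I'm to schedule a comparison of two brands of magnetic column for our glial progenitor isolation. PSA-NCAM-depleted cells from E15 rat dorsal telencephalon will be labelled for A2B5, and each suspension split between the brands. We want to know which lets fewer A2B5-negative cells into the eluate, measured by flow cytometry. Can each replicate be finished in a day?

Variation between litters needn't trouble me, since both brands receive the same suspension.

I do notice a marker standing in for a cell type outside its original tissue, where other cells can share it. That is how dividing immune cells bearing NG2 get counted as myelin-cell precursors in irradiated brain. Indeed, about four-fifths of my selected cells will be neurons, and obtaining progenitors would take seven days in bFGF on fibronectin/laminin, with two passages.

To mislead me, though, the shared marker would have to support a claim about identity. I'm measuring only the carry-over of A2B5-negative cells, and an A2B5-positive neuron is a correct catch for either column. I'll book one day per replicate, read both eluates fresh, and compare their negative fractions pair by pair.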